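When several things feed one signal, naming the signal after one of them exaggerates that one. Consider ANGPTL3, a blood protein that inhibits a fat-processing enzyme when three of its chains assemble. Laboratory standards are mostly assembled, but serum seems to hold mostly single chains. An ordinary antibody assay detects both, so it calibrates beautifully and overstates the inhibitor.

Or consider extracting magnetic particles from bacteria and measuring the yield as iron. Unbroken cells follow the magnet too. A worse extraction can appear better, probably because those cells bring all their iron with them. In each case the sample holds a contributor that the calibration knows nothing about.

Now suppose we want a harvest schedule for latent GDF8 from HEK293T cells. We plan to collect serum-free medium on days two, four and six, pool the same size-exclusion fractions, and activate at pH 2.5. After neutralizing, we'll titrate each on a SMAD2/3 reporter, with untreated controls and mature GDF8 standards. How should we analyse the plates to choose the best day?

Our reporter, like that antibody assay, accepts more than we mean to count, including TGFβ and activins. Our column, like the magnet, lets unwanted company through. And after acid, such fractions can signal without any expressed GDF8. The source is unknown, but latent host TGFβ would fit, and it would escape the untreated control, the titration and the standard curve alike. Yields could read high, and if background changes with culture age, we could pick the wrong day.

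So rank the days by the activity that a selective antagonist removes. Test non-saturating dilutions with and without 100 nM GASP1. Because the curve bends, convert to concentrations first, then subtract and correct for dilution. Give every harvest day its own empty-vector preparation, purified and acidified alike, which should match the resistant signal. Before fixing the schedule, confirm the winner without acid, on reporter cells transfected a day earlier with TLL2, a protease that releases GDF8 from latency.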